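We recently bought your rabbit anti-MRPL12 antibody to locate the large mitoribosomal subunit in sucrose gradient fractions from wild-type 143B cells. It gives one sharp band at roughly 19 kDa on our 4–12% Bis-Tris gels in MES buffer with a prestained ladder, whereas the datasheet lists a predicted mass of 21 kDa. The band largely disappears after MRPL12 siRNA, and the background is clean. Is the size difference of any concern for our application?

No, a band at about 19 kDa is consistent with MRPL12, and you can go ahead with your gradients. The predicted 21 kDa refers to the precursor, whose targeting sequence is removed on import into mitochondria. Prestained markers also give only approximate sizes, which shift with the buffer system. Loss of your single band after siRNA is strong evidence of specificity.

Three points will help with the fractions:

1. Expect some signal near the top of the gradient. MRPL12 has a well-documented free pool and also associates with the mitochondrial RNA polymerase, so this does not by itself indicate damaged ribosomes. The large subunit is the deeper 39S peak, with any 55S monosomes beyond it.

2. Confirm the peaks on your first run with a core large subunit protein such as MRPL3, or with 16S rRNA. Adding a small subunit marker such as MRPS22 locates the 28S peak and identifies the monosome, where both subunits coincide.

3. Keep the samples cold, with 10 to 20 mM magnesium and EDTA-free protease inhibitors, if you want to preserve monosomes.

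Your current gel and blotting conditions can stay as they are. If the fractions prove too dilute, TCA-precipitate equal volumes of each and run them beside an input lane.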